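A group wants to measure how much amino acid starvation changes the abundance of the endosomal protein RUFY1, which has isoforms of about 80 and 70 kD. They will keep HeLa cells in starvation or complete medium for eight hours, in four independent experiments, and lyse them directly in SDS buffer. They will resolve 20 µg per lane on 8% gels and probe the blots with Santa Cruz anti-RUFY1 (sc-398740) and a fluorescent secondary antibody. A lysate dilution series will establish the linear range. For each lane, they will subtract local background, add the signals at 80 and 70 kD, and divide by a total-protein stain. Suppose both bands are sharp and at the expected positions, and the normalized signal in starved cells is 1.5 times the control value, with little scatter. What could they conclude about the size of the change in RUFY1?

Four independent experiments with little scatter persuade me that the signal really rises. Direct SDS lysis makes it unlikely that starvation merely moves an endosomal protein into a more extractable pool, and the dilution series guards against saturation. Starved cells do lose protein, so I read the result as abundance relative to total protein. For that alone to explain the rise, though, they would need a third less protein per cell than controls after eight hours while sparing RUFY1, which seems a lot.

To turn a 1.5-fold change in signal into a 1.5-fold change in RUFY1, I need to know how much of that signal is RUFY1. The evidence offered is the antibody's label and two bands in the right places. That is encouraging, but many proteins run between 70 and 80 kD, and a cross-reacting one would also be sharp, reproducible and linear on dilution. Local background subtraction removes the haze around a band without removing another protein within it. Nothing described shows that either band disappears when RUFY1 does.

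How much could this matter? If half the control signal came from an unrelated protein that stayed constant, RUFY1 would have to double to raise the sum by half. If that unrelated protein instead doubled during starvation, the same sum would appear with no change in RUFY1 at all. Eight hours without amino acids induces a broad stress response, so I cannot even treat 1.5 as a lower bound. The antibody may be perfectly specific, but these data would look the same in all three cases.

For now, I would conclude only that the combined immunoreactive signal rises 1.5-fold relative to total protein. Before attaching that number to RUFY1, I would blot cells with both isoforms knocked out or strongly depleted, fed and starved, alongside the existing lysates. If both bands vanish in both conditions, the estimate stands, and otherwise it must be recalculated from the signal that depends on RUFY1.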